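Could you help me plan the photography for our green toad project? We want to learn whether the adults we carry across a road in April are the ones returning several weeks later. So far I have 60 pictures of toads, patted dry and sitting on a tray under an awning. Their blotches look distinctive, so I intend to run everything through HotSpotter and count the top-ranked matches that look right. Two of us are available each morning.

A quick count could classify returning toads as strangers. Warts and muscles cast small shadows even under an awning, and the software can match those in place of blotches. A crouching toad also conceals much of its leg pattern.

Take the pictures underwater in a fixed pose. Rinse each toad separately, then move it to a plain tub holding just enough clean, amphibian-safe water to cover it. Your partner should hold its ankles, dip it briefly with its back uppermost, and gently draw the legs rearwards without twisting or fully extending them. The water reduces shine and shadows, while the hold presents the same markings every time. Keep fingers clear of the shanks, stay shaded, and shoot straight down without flash once the surface settles.

This approach rests on limited indoor work with agile frogs, so check it on your toads. Search independently verified recaptures against a realistically large catalogue, and record how often the correct animal falls outside the top one, ten and twenty. Let that determine how many candidates you inspect.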